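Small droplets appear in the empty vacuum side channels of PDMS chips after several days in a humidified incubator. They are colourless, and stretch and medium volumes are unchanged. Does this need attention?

No, this is almost certainly harmless condensation, and you can keep running. PDMS is permeable to water vapour, so water from the neighbouring medium channels and the humid incubator air reaches the side channels and condenses whenever the chip cools slightly, such as during door openings or trips to the microscope. Colourless droplets with unchanged stretch and medium volumes fit that well.

There is no need to dry the channels. Just glance at them during your usual checks, and act only if one of the following develops:

1. If droplets merge into plugs or collect in the vacuum tubing, they can slow the pressure changes and reduce stretch. Disconnect the line, draw the water out with an empty syringe and a blunt tip, and let the tubing dry or replace it before reconnecting.

2. If water starts travelling towards the pump, fit a small catch bottle in the line outside the incubator, where the air cools and most condensation forms. Recheck strain afterwards, because the extra volume can soften the waveform.

3. If one channel refills within hours of clearing, the liquid takes on the colour of the medium, or that chip's reservoirs drop faster than the others, suspect a leak through the wall or bond. To check, let a drop dry on a slide. Condensate leaves almost nothing, whereas medium leaves a salt crust, even if it contains no phenol red. A leaking chip is best taken off the shared vacuum line and retired.

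To reduce the droplets on future runs, keep the chips towards the back of the incubator, keep imaging trips short or use a warmed stage, and route the tubing without low loops where water can pool. Leave the incubator humidity as it is, since lowering it increases evaporation through the PDMS and encourages bubbles in the culture channels, which would be a real problem.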